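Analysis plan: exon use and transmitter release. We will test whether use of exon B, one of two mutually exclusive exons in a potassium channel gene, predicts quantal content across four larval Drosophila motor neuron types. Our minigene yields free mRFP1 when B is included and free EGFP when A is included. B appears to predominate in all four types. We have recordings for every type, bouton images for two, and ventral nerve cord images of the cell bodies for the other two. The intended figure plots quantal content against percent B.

The existing images cannot share an axis. Although splicing occurs in the nucleus and both fluorophores are soluble, terminals can favor the dominant exon more strongly than somata. The types imaged at boutons could therefore appear richer in B, creating or concealing a relationship with release.

1. We will first complete the imaging so that every type is represented in both compartments, with fixed settings and mRFP1 aggregates excluded. Types will be compared only within a compartment.

2. We will build and image a second minigene in which B yields EGFP and A yields mRFP1. Whichever fluorophore lies upstream must have no stop codons when read out of frame, so TagRFP-T cannot be substituted there.

3. For each type and compartment, R1 will be red/green from the original construct and R2 will be green/red from the new one. The molar B:A reporter ratio is M = sqrt(R1 × R2), and percent B is 100 × M/(1 + M). Relative red detection efficiency, sqrt(R1/R2), should agree across types within a compartment. Scatter of roughly a fifth is a realistic target in terminals.

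4. With larvae as replicates, we will calculate D = log2[(B/A in terminals)/(B/A in somata)] for each construct. A preserved sign supports an exon-linked shift, while a reversed sign indicates a color artifact. The mean of the two values estimates the color-independent shift, and half their difference estimates the color effect. We predict positive D, but will test two-sided because that expectation rests on one other gene.

5. We will repeat the measurements with sparser expression and alternative background estimates, since stray light and dim-channel errors can survive the swap.

6. We will plot quantal content against somatic and terminal values separately, without converting between them.

Axes will be labeled as reporter percentages. Any claim about native channel proportions or location will require endogenous RNA measurements or isoform-specific tags.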